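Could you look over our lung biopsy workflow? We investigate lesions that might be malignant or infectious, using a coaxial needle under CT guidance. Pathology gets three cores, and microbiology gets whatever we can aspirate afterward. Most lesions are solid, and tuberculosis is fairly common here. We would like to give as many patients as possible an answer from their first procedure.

What stands out is that your pathologist never sees the aspirate. It can contain cancer even when cores read as benign. A cell block is less sensitive than cores, but using both could take you from missing roughly one cancer in ten to one in twenty.

Keep taking cores first, and request organism stains. Check your position against the initial images, because bleeding can enlarge the apparent target. Then remove the gun, fit a 10 mL syringe straight onto the introducer, and aspirate before pulling out. You need no additional needle. Try even after unsuccessful coring if the patient is stable.

Set aside sterile, unfixed portions for both tuberculosis PCR and mycobacterial/fungal culture, adding an anaerobic bottle for suspected bacterial infection. Put the rest in formalin for paraffin embedding in every case. The best split is unknown, so ask both laboratories for their minimums.

Act on malignancy from either source, and keep pursuing suspicious lesions whatever grows. Support for this approach is only retrospective, so measure your own gain by dividing block-only cancers by all confirmed cancers.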